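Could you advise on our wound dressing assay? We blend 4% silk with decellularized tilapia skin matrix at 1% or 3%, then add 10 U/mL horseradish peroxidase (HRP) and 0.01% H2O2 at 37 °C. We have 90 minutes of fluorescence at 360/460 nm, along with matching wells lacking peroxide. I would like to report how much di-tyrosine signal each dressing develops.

Each reading combines light from new di-tyrosine with fluorescence that the ingredients already had. The reaction can alter both. Matrix background may fade for around ten minutes after HRP meets peroxide, with larger doses causing more fading. Your peroxide-free wells escape this, so subtracting them, or a starting value, could understate the gain.

Whether fish skin behaves this way needs checking, as the evidence comes from meniscus. Run 1% and 3% matrix without silk, using both reagents, beside silk alone and your dressings. Include matrix without HRP for drift. Read before and immediately after dosing, then every few minutes.

Locate the trough of each mean matrix curve. Subtract each matrix well's value at that time from its later readings, and record the preceding fall separately. If there is no trough, use the ordinary baseline.

Subtract starting values from silk and dressings, then show each dressing against the summed silk and matrix gains. Mixing may change either component's behavior, so do not expect an exact match. Treat any ranking that flips when you add the fall back as unsettled, and test gelation separately.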